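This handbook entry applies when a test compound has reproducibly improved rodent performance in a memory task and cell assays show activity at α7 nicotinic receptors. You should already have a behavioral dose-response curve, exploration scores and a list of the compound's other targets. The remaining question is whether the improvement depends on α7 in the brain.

1. Select the blocker by brain occupancy, because weak blockade makes a negative result inconclusive. In mice, 10 mg/kg systemic methyllycaconitine (MLA) may leave over four fifths of receptors free, whereas 10 mg/kg subcutaneous NS-6740 should leave almost none.

2. Confirm that NS-6740 inhibits your compound's α7 currents, and screen for shared targets such as 5-HT3A, which would confound interpretation.

3. Verify occupancy here, because evidence on MLA is sparse and laboratories disagree. Treat about four separate animals per dose, matching behavioral route and timing. Incubate forebrain homogenate with 0.5–1 nM tritiated A-585539 (five minutes, 4°C), filter, and subtract nonspecific binding, defined with excess MLA. Calculate 100 × (1 − treated/vehicle specific binding). Vary incubation time, since dissociation lowers estimates.

4. Combine near saturation with a low, dependable compound dose, so that competition cannot overcome the block.

5. Check that the blocker stops a known α7 agonist and alone spares memory and exploration, to exclude failed dosing and general impairment.

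6. Count persistence against α7 only after verifying blockade. Consider knockouts, since NS-6740 may spare non-channel signaling.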